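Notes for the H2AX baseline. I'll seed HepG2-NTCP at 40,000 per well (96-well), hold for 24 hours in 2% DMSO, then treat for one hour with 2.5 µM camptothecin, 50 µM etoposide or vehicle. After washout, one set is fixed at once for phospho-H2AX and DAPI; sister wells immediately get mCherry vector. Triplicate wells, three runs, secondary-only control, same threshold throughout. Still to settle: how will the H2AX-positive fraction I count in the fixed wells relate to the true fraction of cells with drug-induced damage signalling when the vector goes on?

The counted fraction should closely match the fraction signalling at inoculation, because sister wells are fixed at that same moment. Subtracting the vehicle fraction gives the drug-induced share. Acute killing could undo this if cells detached during washout or acquired apoptotic H2AX staining. However, these are ordinary pulse doses, and apoptosis from topoisomerase poisons takes many hours in HepG2 cells, whereas damage signalling appears within minutes. At one hour the monolayer should be intact, as the DAPI counts will show, and any later death cannot alter wells already fixed. The direct reading holds, and I'll use the vehicle-corrected fraction as the baseline at vector addition.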